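A step that divides a sample can send the target into the portion nobody examines. In red deer, two related worms form nodules under the skin. At skinning, one species comes away with the hide while the other mostly remains on the carcass, so hide surveys undercount the second.

Extraction can disappoint similarly. Breaking open Staphylococcus aureus before adding detergent recovers less of certain surface peptides than washing it intact, possibly because they bind released material that is then spun away. An apparently more thorough treatment lowers the yield.

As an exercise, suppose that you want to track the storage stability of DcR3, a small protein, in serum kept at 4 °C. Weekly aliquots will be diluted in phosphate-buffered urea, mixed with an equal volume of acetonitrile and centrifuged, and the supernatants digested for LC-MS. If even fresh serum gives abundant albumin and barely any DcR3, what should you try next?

The solution begins with the unexamined portion, since a weak signal can mean that the target went elsewhere. The supernatant is the hide, and the pellet is the carcass or bacterial debris. DcR3 lost there would seem too scarce to track. Surveyors can simply search both surfaces, but our pellet is too rich in albumin for routine analysis, so we must keep DcR3 out of it.

Raising the solvent alone will not do. Through an unknown mechanism, phosphate lowers the acetonitrile percentage at which small proteins precipitate. Change both diluent and percentage, using 50 µL serum, 50 µL water and 150 µL acetonitrile (60%). Leave out urea, which may hold albumin in solution while duplicating the solvent's unfolding action. Examine both fractions across 45–70%, and if no setting separates DcR3 from albumin, dilute with more water.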